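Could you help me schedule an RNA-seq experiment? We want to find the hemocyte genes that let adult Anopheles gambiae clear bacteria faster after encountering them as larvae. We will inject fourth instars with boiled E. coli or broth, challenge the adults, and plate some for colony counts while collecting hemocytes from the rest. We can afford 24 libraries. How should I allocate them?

Change the larval treatment before buying libraries. Boiled E. coli will probably leave you no protection to explain, apparently because the stimulus must last through metamorphosis. Inject live, tetracycline-sensitive laboratory E. coli, about 34,000 colony-forming units in 69 nL, which should more than halve adult loads. Challenge with a tetracycline-resistant strain and plate on tetracycline to exclude leftover larval bacteria. Persistence is an unproven explanation, so compare untreated, broth, boiled and undegradable-bead groups alongside. Once plating confirms protection, sequence six female pools each from the live, bead, boiled and broth groups.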